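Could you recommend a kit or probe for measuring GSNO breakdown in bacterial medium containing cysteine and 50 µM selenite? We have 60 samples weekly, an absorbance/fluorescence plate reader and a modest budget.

I'd use the Saville-Griess assay, which needs only your absorbance reader and cheap reagents. Mercury(II) releases nitrite from S-nitrosothiols, so the difference between wells with and without mercury tells you how much remains. A basic Griess kit plus mercuric chloride works, but homemade reagents are cheaper at 60 samples a week.

Spin out the cells briefly and assay immediately, since cysteine and selenite can consume the GSNO within minutes. Mix 50 µL of sample with 50 µL of 1% sulfanilamide in 0.5 M HCl, with or without 0.2% mercuric chloride. After 10 minutes in the dark, add 50 µL of 0.1% N-(1-naphthyl)ethylenediamine, wait another 10 minutes and read at 540 nm. Run fresh GSNO standards from about 2 to 100 µM. Mercury is highly toxic, so collect the plates and tips as hazardous waste.

If samples must wait, add N-ethylmaleimide in excess over thiol (typically 10 mM) and 100 µM DTPA, and keep them dark on ice. This also limits thiol interference. Make the standards in medium quenched the same way and check spike recovery first. If background nitrite is high, remove it beforehand with acidified ammonium sulfamate.

The assay measures total S-nitrosothiol, including the S-nitrosocysteine formed from GSNO, so you'd need HPLC or LC-MS for GSNO specifically. Include sterile medium with and without selenite to separate chemical from bacterial breakdown.

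If you're using several hundred micromolar GSNO or more in fairly clear medium, reading supernatants at 334 nm is free and avoids mercury, but don't rely on an endpoint. Cysteine and this much selenite can form absorbing products, possibly selenium particles, that make complete breakdown look partial even after subtracting A500. Pilot it in sterile medium, scanning every 30 seconds from mixing. Treat the drop to the minimum as a lower bound on breakdown, and check whether the 334 nm band disappears. If absorbance rebounds, stay with Saville-Griess. I'd skip DAF probes, whose signal depends on oxygen and is suppressed by thiols.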